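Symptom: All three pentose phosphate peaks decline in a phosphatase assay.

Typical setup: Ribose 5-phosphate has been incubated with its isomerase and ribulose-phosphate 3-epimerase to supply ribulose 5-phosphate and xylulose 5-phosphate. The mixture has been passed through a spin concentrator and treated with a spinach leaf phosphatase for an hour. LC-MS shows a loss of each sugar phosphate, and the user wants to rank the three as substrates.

Possible causes: The phosphatase may accept all three. Alternatively, traces of the isomerase and epimerase may have crossed the membrane and be replenishing a single substrate from its isomers. Disappearance alone cannot separate these explanations. Evidence for such carryover is indirect and limited to one sugar-nucleotide epimerase system, so let the first check decide whether it applies here.

What to do:

1. Disturb the equilibrium. This is the key check, whatever cutoff is printed on the concentrator. Mix filtrate with extra ribose 5-phosphate, omit the phosphatase and monitor for the entire hour. Spike another portion with ribulose 5-phosphate to expose the epimerase independently. Conversion into other isomers signals a problem. Steady peaks in unspiked filtrate prove nothing.

2. Eliminate any activity by a different separation, such as size-exclusion chromatography. Spike again, and verify that the sugar phosphates survived. As a cross-check, return the two enzymes to one assay. Faster loss of a peak suggests an indirect route.

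3. Identify the released sugars throughout the reaction, including very early on. Direct hydrolysis of all three should give ribose, ribulose and xylulose. Finding only one suggests that the pool is emptying through one substrate. These sugars have identical masses, so confirm their separation with standards. Measuring phosphate alone cannot distinguish them. Continued release of a sugar after its phosphate ester is exhausted is another sign of resupply.

4. Simplify the input. Assay ribose 5-phosphate straight from the stock, then the other isomers in purified form. If those are too unstable, use the isomerase alone to prepare a two-component mixture, and check that filtrate too.

5. Balance the reaction. Sugar phosphate consumed should equal both free sugar and phosphate released, after correction for decomposition in a phosphatase-free blank.

What to report: Name a substrate when its loss has a matching product and interconversion by the filtrate, buffer and phosphatase stock has been excluded. Failing that, state that at least one pentose phosphate is hydrolysed, and do not rank them from their depletion curves.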